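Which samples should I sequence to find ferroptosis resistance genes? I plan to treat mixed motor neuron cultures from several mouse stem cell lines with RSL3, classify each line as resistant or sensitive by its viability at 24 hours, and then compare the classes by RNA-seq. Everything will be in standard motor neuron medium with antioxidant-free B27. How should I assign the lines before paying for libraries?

A viability reading comes from the cells, the drug and the surrounding medium acting together. Standard motor neuron medium commonly includes β-mercaptoethanol (BME), and BME keeps these mouse cultures alive under RSL3 even with antioxidant-free B27. You could therefore sequence a "resistant" line that has no intrinsic resistance to explain.

Experience with this varies from lab to lab, so test it before assigning classes. Divide a batch of each line between media with and without BME. Replace all the liquid, and make the drug dilutions in the corresponding medium. Treat for 24 hours with twofold RSL3 steps from 2 µM to under 1 nM. Give both media their own vehicle wells, cell-free blanks and RSL3 plus 1 µM ferrostatin-1 wells. Record any harm from withdrawal alone, and state the medium beside each classification, because BME-free sensitivity is not necessarily normal sensitivity.

If the killing curves agree, classify in your standard medium. If BME reduces killing and ferrostatin-1 prevents the BME-free deaths, choose your sequencing samples from the BME-free curves.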